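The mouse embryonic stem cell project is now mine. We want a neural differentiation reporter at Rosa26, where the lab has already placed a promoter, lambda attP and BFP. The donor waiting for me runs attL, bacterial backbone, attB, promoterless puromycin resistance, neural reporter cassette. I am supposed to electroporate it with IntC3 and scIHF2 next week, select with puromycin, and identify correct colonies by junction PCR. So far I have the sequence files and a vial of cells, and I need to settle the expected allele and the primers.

Junction bands arise when the integrase opens the donor at one att site and joins the two ends to the pad, so the site it chooses determines which primers become neighbors. Phage biology would have me choose attB, perhaps after the backbone has looped out. With both sites available, though, IntC3 tends to use attL and bring in the whole plasmid. That is my working prediction, although it comes from limited work in one human line and needs retesting in mouse cells.

1. I will draw the allele starting from attL. The arm exchange regenerates attP and attL, giving flank, pad promoter, attP, backbone, unused attB, puromycin resistance, neural reporter, attL, BFP, flank.
2. I must revisit selection before electroporating. On this map the backbone separates the pad promoter from the resistance gene, so puromycin could kill targeted cells. I will add a marker with its own promoter. Neither survival nor loss of BFP will tell me the route.
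3. I will draw the rivals. Entry through attB gives promoter, attR, cargo, attL, backbone, attL, BFP. A circle that has already lost its backbone gives promoter, attR, cargo, attL, BFP.
4. I will screen for all three at once. A pad promoter primer gets paired with a backbone primer and, separately, a puromycin primer. A BFP primer gets paired with the cargo's far end and, separately, the backbone's far end. Short promoter–backbone and cargo–BFP products together indicate attL entry.
5. I will subclone positives, sequence both junctions, and confirm internal order by PCR. A Southern fragment running into the Rosa26 flank will check copy number.
6. If all n independent clones share a route, I will report 0.05^(1/n) as the one-sided 95% lower bound on its frequency among recovered targeted clones.

If the lab wants to keep the promoter trap, I should remove attL so that insertion goes through attB. With either donor, eliminating the backbone calls for a separately verified Cre or Flp step, whose sites I need to add now.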